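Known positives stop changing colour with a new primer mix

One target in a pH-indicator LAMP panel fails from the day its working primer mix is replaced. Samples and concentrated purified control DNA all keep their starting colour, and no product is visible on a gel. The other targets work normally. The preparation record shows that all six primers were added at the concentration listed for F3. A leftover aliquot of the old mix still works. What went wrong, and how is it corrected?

The new mix contains too little of the inner primers, FIP and BIP. These drive LAMP and are normally used at eight times the F3 concentration, so amplification stalls, leaving no product and no pH drop to change the colour. The loop primers are also low, which slows things further.

Discard the mix and remake it to the validated recipe. A typical 10X mix contains 16 µM each of FIP and BIP, 2 µM each of F3 and B3, and 4 µM of each loop primer. From 100 µM stocks, that is 16, 2 and 4 µL of each respectively, plus 56 µL of water. Avoid TE, which buffers the colour change.

Check it beside the old aliquot with a weak positive and a blank, then retest every sample run with the faulty mix.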